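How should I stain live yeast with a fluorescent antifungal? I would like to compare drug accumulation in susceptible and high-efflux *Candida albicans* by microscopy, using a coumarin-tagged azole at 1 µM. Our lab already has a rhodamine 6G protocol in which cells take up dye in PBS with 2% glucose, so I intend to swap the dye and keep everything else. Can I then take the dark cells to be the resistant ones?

No. Under those conditions your susceptible cells will be dark too. At 1 µM, the coumarin azole gives no clear labeling of *C. albicans* in PBS, and glucose does not rescue it. Load it in the rich medium YPAD, where susceptible cells light up and high-efflux cells do not. Rhodamine 6G has the opposite requirements: it distinguishes the strains in PBS with glucose and stains neither in YPAD. Swapping the dye alone would make a susceptible strain look resistant, or convince you that a good probe is useless.

Here is a procedure you can follow.

1. Dilute overnight cultures 1:50 in YPAD and shake for two hours at 30 °C.

2. Add probe straight to the cultures at 1 µM and incubate for two more hours. Use the lowest dose that labels clearly. With 10 µM you will see staining within an hour, but it saturates by the second.

3. Give every strain the same loading time. With the more potent enantiomer, the signal in susceptible cells climbs steeply after about 150 minutes, so a delayed sample is not comparable.

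4. Wash and mount in PBS, then image at fixed settings alongside unstained cells.

5. Carry a susceptible *C. albicans* control through each run. Dark cells can be interpreted only if that control is labeled.

6. Determine minimum inhibitory concentrations separately. Brightness does not follow them from strain to strain, even in YPAD.

If you later change the probe, dose, strain or species, the best medium may change as well. Split growing susceptible and known high-efflux cultures among PBS, PBS with 2% glucose, and YPAD, add probe starting at 1 µM, and image after two hours. Keep whichever labels the susceptible strain and separates the pair, favoring YPAD.

For the comparison you describe, load for two hours in YPAD and save the PBS for washing and mounting.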